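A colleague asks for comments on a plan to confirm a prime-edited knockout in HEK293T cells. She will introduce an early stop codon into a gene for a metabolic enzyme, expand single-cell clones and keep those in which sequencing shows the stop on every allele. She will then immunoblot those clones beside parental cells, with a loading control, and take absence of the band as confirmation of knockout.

This plan is sound. Protein loss can mislead when it stands in for editing efficiency in transiently transfected reporter cultures, where a targeted nickase lacking reverse transcriptase also gives somewhat less protein than a non-targeted editor. Here, sequencing will already have established that each clone is homozygous for the edit. The blot only has to show that the enzyme is gone from cells of known genotype, and nickase wells would add nothing to that conclusion. Run the immunoblot as proposed, with the parental lane and loading control.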